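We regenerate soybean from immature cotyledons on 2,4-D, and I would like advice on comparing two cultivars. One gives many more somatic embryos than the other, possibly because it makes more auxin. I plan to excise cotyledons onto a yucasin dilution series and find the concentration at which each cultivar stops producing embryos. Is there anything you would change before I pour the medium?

Settle when to start the inhibitor before comparing cultivars. Immature Arabidopsis embryos can all die if they meet yucasin immediately after dissection, and one day of culture without it avoids this. If soybean behaves similarly, your endpoint could simply measure which cultivar dies more readily. This is sparsely documented even in Arabidopsis, so test it in both cultivars.

1. Put half the cotyledons directly on your dilution series, including a solvent control. Put the rest on normal induction medium.
2. After one day, move the second half onto the same series. Move the first half to fresh plates of their existing treatments so that handling matches.
3. Note regularly which pieces grow and which bleach and arrest. Healthy solvent controls cannot vouch for the treated pieces.
4. Run the main comparison with a start time and doses that both cultivars survive, reporting survival alongside yield.

Treat any embryo-free plate of unknown viability as inconclusive. Where living cotyledons produce fewer embryos, follow up with L-kynurenine and IAA add-back, each titrated for soybean.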